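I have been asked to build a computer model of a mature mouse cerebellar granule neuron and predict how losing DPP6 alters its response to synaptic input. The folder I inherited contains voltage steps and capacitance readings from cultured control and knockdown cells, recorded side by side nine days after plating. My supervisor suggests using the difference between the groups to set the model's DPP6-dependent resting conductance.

Every prediction will depend on that one difference, and I doubt day 9 can provide it. These neurons keep changing electrically until about two weeks, when knockdown has a much larger effect. Side-by-side controls handle drift, but they cannot show conductance that the cells have yet to acquire. My model would probably make DPP6 look too unimportant.

I cannot scale the value up, because the evidence is qualitative and gives no correction factor. It also leaves open whether age or longer hairpin exposure is responsible.

I will request interleaved recordings at days 14–18 from plating, with feeding planned accordingly. Before using them, I will check that controls fire strong trains without sodium channel blockers and that resting potential and input resistance have levelled off. Then I will calculate G = ΔI/ΔV near rest and take control minus knockdown as my parameter. The difference current should rectify outwardly and reverse near the potassium equilibrium potential. Until those data arrive, I will label all simulations provisional.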